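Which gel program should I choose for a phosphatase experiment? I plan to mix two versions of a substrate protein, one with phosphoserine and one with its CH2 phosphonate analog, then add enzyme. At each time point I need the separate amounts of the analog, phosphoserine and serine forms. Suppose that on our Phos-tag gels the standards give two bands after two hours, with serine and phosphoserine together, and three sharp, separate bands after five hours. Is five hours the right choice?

Best answer: Yes, use five hours. You need to follow phosphoserine turning into serine, and your standards show that this run resolves all three forms cleanly.

A short run is attractive in a different case. For superfolder GFP with the analog at position 150, the analog band lies far above the other two before they separate. Someone who only wants the incorporated fraction can stop there, and going on may broaden that band. In your experiment, stopping early would merge the substrate with its product and hide the reaction. Broadening is no concern either, because your own analog standard stays sharp at the longer time.

Load the three standards beside the time points, and keep the gel formulation and current the same as for the standards alone. Assign each band by its matching standard, whatever order they run in. Subtract background, then divide each band's intensity by the sum of all three in that lane. Plot those fractions against reaction time, and use the five-hour program for the whole series.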